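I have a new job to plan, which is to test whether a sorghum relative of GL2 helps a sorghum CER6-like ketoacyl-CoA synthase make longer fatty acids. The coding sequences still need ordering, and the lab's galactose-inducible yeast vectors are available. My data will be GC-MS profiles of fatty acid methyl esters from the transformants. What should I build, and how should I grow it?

Those vectors are tempting, but I couldn't trust a negative from them. Maize ZmKCS5 or ZmKCS6 with GL2 only makes more of the existing chains in INVSc1 after 48 hours under GAL1. The same pairs make new 30:0 under GPD after 72 hours in glucose. That dependence isn't established for sorghum, but I am cloning from scratch and may as well choose the conditions that reveal extension in its relative.

So I'll put each gene behind GPD on a high-copy plasmid. I want wild-type diploid INVSc1, with its elongase untouched, since the maize pairs fail to extend in haploids missing ELO3. Cultures will get selective glucose medium, 30°C and the full 72 hours.

I need four strains, carrying empty vectors, the synthase, the accessory protein, or both. I also need to see a trace spike of 30:0 in a spare sample before believing any absence.

Bigger versions of existing peaks will go down as a change in amount. If the pair alone gives a longer chain, I'll call that extension and repeat it in BY4743.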